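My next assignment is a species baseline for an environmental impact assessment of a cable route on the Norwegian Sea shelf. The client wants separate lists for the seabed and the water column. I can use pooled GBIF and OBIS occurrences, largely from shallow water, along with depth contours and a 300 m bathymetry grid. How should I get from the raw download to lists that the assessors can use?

Routine cleaning could gut this baseline. In pooled northern European data, about half the records with a depth fall below their pixel's seafloor, though a contour check removes very few. Labs get differing results, so I'll test a random sample of mine, counting known bottom dwellers and other taxa before and after pixel filtering. Then I'll run the contour check, followed by the pixel check with allowance for depth accuracy. Pixel failures will stay flagged in the dataset, outside both lists, and the client will get the two losses separately.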